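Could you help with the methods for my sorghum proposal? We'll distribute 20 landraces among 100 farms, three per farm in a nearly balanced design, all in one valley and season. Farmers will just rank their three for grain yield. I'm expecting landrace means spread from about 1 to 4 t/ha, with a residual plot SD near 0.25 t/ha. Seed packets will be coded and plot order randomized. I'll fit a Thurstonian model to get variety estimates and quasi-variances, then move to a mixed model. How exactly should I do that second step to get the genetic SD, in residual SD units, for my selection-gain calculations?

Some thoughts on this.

What survives when yields become ranks? Only the order does. The model learns the size of a gap, in residual units, from how often that order is reversed. So I need to know how many reversals to expect.

Means spread evenly from 1 to 4 t/ha give a genetic SD near 0.9 t/ha, or about 3.7 residual SDs. Neighbouring landraces differ by about 0.16 t/ha, and a difference between two plots has an SD of 0.35. Close neighbours will sometimes swap, but most pairs almost never will. Each landrace appears on 15 farms, and each pair meets only about 1.6 times.

Is that enough for the first step? Often it won't be. I put the chance that the best landrace wins every time at roughly one in three. The worst is equally likely always to lose. In either case, its fixed effect has no finite maximum likelihood estimate. Software may still print a large value with a huge quasi-variance.

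What would the second step do with that? Normally I would fit a random landrace effect with error variances fixed at the quasi-variances. Here that would give almost no weight to the extremes, which carry much of the genetic variance. Dropping the weights would let arbitrary values inflate it. Coding and randomization limit farmer bias, and additive farm effects cancel within rankings, but neither supplies the missing scale.

I am therefore fairly confident that the two-step route is unreliable here. Fit one Bayesian Thurstonian model directly to the rankings, with normally distributed random landrace effects and the plot residual variance fixed at one. The landrace SD is then the quantity you want, with any landrace by farm interaction counted as residual. Its upper limit will probably be loose, so check its sensitivity to the prior and carry the whole interval into your gain calculations.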